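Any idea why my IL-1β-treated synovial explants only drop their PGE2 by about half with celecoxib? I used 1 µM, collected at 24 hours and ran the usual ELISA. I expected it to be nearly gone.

My best bet is too little free celecoxib in the tissue. It binds protein heavily, so 1 µM goes much less far in serum and explants than in an enzyme assay. If you added it together with IL-1β, PGE2 released before it penetrated also stays in your 24 hour sample. Wash the explants, pretreat for one to two hours, then replace with fresh low-serum medium containing drug and IL-1β.

Next comes COX-1, which synovium expresses and celecoxib largely spares at that dose. Check your unstimulated level too, since halving the total could mean you've removed most of the induced portion. The third possibility is ELISA background from the medium, or stimulated samples reading beyond the curve and compressing the difference.

One experiment should separate these. Compare 0.1, 1 and 10 µM celecoxib, 1 µM celecoxib plus 100 nM SC-560, and 10 µM indomethacin, alongside vehicle, unstimulated tissue and medium alone. Assay two dilutions. Improvement with pretreatment or dose suggests exposure, although selectivity slips at 10 µM. A further drop with SC-560 suggests COX-1. Signal that survives indomethacin suggests background, so try C18 cleanup or LC-MS/MS.

Explants vary a lot, so randomise several pieces per condition within each donor and normalise to wet weight.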